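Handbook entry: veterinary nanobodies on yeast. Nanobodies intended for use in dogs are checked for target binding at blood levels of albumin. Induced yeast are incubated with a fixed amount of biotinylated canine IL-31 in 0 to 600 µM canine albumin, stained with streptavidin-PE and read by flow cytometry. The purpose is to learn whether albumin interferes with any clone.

1. At every albumin concentration, include an unrelated IL-31 binder that does not bind albumin. High albumin can brighten target binders, so the no-competition baseline may climb.
2. Keep non-binders to detect nonspecific staining. Subtracting them cannot remove the climb, which requires target binding.
3. Compare background-subtracted, display-normalized signals as fold changes from zero albumin. A shared rise means retained binding. A clone lagging behind the reference may be partly blocked, even if its curve is flat.
4. Measure the reference's rise yourself, because the evidence is limited and comes from staphylococcal display.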